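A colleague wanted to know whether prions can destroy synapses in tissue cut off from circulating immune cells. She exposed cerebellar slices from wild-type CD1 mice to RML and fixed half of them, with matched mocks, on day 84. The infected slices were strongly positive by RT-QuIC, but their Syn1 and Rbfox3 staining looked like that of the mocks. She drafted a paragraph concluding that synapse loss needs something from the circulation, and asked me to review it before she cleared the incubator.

That conclusion would blame the missing circulation for damage that was not yet due. Wild-type slices can follow roughly the same timetable as the live mouse. With CD1 and RML, prion load levels off at around eleven weeks, while measurable loss of synapses and neurons takes about twenty. Abundant seeding activity alongside intact staining is just what she should expect on day 84.

I advised her to keep feeding the remaining cultures, since healthy slices can last 24 weeks. She should divide them between days 140 and 168, with day 168 as the primary comparison and age-matched mocks at both. For each slice, she should average the stained area over three confocal fields of the granule layer. Quiet Gfap or Iba1 staining in the meantime is no reason to stop, as neither gives a dependable early warning.

The evidence for these dates is thin, so her own late harvests must confirm them. If the groups still match on day 168, the experiment is inconclusive. For now, she can report only infection without detectable loss at twelve weeks.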